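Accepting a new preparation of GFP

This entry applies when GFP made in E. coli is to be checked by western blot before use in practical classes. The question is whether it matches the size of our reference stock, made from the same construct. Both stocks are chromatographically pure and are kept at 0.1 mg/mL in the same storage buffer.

1. Use the reference stock directly. Whole-cell E. coli lysate slows CfaB, which is why lysate samples get a standard mixed into target-negative lysate. These stocks are both pure and identically buffered, so that concern does not arise.
2. Mix equal volumes of each separately with 2x Laemmli buffer at 1:1, and heat them together so that loading and denaturation match.
3. Run them in adjacent lanes for easy comparison, then transfer and probe.
4. Pass the new preparation for size when its band is level with the reference.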